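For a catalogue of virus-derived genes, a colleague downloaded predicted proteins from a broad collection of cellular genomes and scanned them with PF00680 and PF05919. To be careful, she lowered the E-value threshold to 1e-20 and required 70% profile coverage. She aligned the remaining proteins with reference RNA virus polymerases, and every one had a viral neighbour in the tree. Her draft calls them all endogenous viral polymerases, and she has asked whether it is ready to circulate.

The draft needs another analysis first. Both profiles have been built from alignments containing relatives of reverse transcriptase (RT), including maturases and group II intron proteins. RTs are common in genomes, and a model that learned from them can match them strongly over its length. Her thresholds therefore do not establish that she has RNA-dependent RNA polymerases (RdRps). Nor does her tree, whose only references were viruses.

The essential repair is to make the two explanations compete. She should construct a phylogeny of each source alignment, recognize its RdRp and RT groups by their well-characterized members, and train one profile per group. Each protein then gets a difference, D = RdRp bit score − RT bit score, and stays only if D is positive. Known RTs and RdRps excluded from training should go through the same procedure to show how near zero counts as unresolved. Should her release prove clean, she can omit the splitting, though she still needs an RT comparison.

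Next, she should discard proteins that BLAST strongly matches to RT or that PalmScan finds RT-like. Each remaining protein needs two or more of these supports, which are heuristic and not independent:

- PalmScan detects an RdRp core.
- Its predicted structure exceeds 100 Foldseek bits against an RdRp.
- It exceeds 50 BLASTP bits against a known RdRp.
- Its RdRp HMMER domain score exceeds 50.
- Its branch length to the nearest known RNA virus is under 1.5, in a tree that also contains RTs.

Some uncharacterized host proteins are really viral RdRps, so matches to them should not disqualify candidates, and they should not enter negative controls unscreened. The word "endogenous" requires separate evidence from host flanking DNA.

Finally, she should give counts after every filter. Permissive searches can be inflated about tenfold, but the inflation at her stringency is not established, and those counts will reveal it.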